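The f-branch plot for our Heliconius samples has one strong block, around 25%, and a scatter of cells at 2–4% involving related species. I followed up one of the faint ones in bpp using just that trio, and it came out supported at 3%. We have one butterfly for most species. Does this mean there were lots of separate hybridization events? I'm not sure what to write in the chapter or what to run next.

Probably not. One large event plus its echoes is the likeliest explanation. Relatives of the donor and recipient share ancestry with them, and f-branch only partly removes the resulting correlations. Your trio doesn't settle this. With one sequence per species, bpp support for a few percent can appear or vanish depending on which species and other events are included. If the real donor or recipient is missing, bpp can also assign its signal to a relative.

Start an all-species run on a fixed tree, splitting loci into random halves to save time. Meanwhile, fit five or six species, including the strong pair and that trio. Test the faint event in both sets, with and without the major one. Use a few thousand well-spaced noncoding autosomal loci of about 500 bp, try both directions, and run two chains. Claim the 3% only if support persists. Conflicting verdicts leave it unresolved, since even the full run may be wrong. One diploid butterfly per species is workable if treated as unphased, although direction will be less certain. Avoid haploid consensus sequences, a suspected cause of the instability.

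As a check on the whole plot, simulate only the major event in msprime and run Dsuite on the output. Cells that reappear need no further explanation. Survivors could be real, as is common in Heliconius, so see whether they concentrate around colour pattern loci or inversions, and check them with more individuals, especially of the recipient.

For now, you could write: "The data support one major episode of introgression, involving roughly 25% of the genome. Weaker signals among related species are not independent and remain unresolved. They may reflect this episode or additional minor gene flow."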